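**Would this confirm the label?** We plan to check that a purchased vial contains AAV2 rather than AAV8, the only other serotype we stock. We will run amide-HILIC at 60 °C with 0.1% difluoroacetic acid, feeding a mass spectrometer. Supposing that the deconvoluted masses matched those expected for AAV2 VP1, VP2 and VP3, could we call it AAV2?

**Best answer:** Close relatives will leave your column almost together, and that invites mistaken identity whenever position is the only evidence. In Raman work, for example, a crystalline drug can pass for amorphous because the two forms share one band.

On a column this hot, VP1 does spill into VP2. If you were measuring their fluorescence areas, the ratio could drop by half, and you would need to cool to about 25 °C. That error depends on a detector that cannot distinguish the two. Your evidence is mass, and these proteins differ by many kilodaltons even when they elute together. Overlap does not change what either weighs.

So yes, matching masses would support the AAV2 label. Serotype identification by mass works well at 60 °C and allows shorter runs. Run it as planned and report the observed masses beside the expected ones.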